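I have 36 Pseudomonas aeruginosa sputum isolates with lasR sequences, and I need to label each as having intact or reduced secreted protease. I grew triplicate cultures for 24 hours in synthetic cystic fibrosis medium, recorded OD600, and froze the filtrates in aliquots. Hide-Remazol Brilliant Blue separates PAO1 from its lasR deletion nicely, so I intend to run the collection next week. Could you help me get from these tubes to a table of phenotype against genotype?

Whether a lasR mutant looks protease deficient depends on the protein you give it. In some clinical backgrounds, hide digestion stays normal while casein and elastin digestion drop by roughly two thirds or more. Your PAO1 pair cannot reveal this, so base your labels on casein and elastin together.

1. Thaw each aliquot once, and dilute with medium to a common harvest OD600 equivalent. Have a colleague code the tubes to conceal genotype.
2. Include sterile medium, filtrate heated at 95°C for 10 minutes, and matched parents and lasR mutants. Obtain clinical pairs if you can.
3. For casein, load 30 µL onto a 6 mm paper disk on skim milk agar. Incubate for 16 hours at 37°C, and subtract 6 mm from the clearing diameter.
4. For elastin, start with 100 µL of filtrate, 10 mg of Elastin-Congo Red and 900 µL of 100 mM Tris with 1 mM CaCl₂, pH 7.5. Shake at 37°C for 6–18 hours, centrifuge, and record blank-corrected A495.
5. Carry wild-type filtrate dilutions through both assays to find the usable range and calculate relative activity. A zone twice as wide does not mean twice the enzyme.
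6. Put each threshold in the gap between proficient and deficient controls, leaving room for replicate scatter.
7. Assign intact when both activities are retained and reduced when both are low, even if hide digestion is normal. Retest borderline or split results, and list lasting splits by substrate.
8. Uncode the samples. Where genotype disagrees, look for metallic colony sheen and low 3-oxo-C12-homoserine lactone, which support LasR deficiency. Leave confirmed disagreements in the table, since alleles and regulons vary.

The evidence covers few strains and one medium, so even these assays may miss a mutant. Running your control pairs on all three substrates will show how each performs in those backgrounds.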